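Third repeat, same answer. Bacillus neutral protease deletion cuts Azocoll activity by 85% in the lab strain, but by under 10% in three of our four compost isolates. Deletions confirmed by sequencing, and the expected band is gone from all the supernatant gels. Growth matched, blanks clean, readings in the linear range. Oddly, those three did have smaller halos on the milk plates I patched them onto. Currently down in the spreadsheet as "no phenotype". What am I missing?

Most likely those three isolates secrete another protease that masks the loss on Azocoll. Azocoll is collagen based, whereas milk plates report casein clearing, so the smaller halos suggest a real phenotype that depends on substrate or growth conditions. I'd record "Azocoll activity retained, milk halo reduced".

The quickest test is to preincubate parent and mutant supernatants for 30 minutes with 1 to 2 mM fresh PMSF, 1 to 5 mM 1,10-phenanthroline, both, or solvent alone, with the lab strain as a control. Avoid EDTA, which also destabilises subtilisins. PMSF sensitivity points to a serine protease such as AprE, my first bet. Phenanthroline sensitivity in the mutant points to a second metalloprotease or collagenase.

Run the same samples on azocasein too. If the deletion lowers that but spares Azocoll, substrate preference explains the mismatch. If neither drops, suspect that the neutral protease contributes more on agar than in broth, or that other proteases rise to compensate. Sample from early to late stationary phase, and measure halos relative to colony size beside each parent.

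If that leaves it unclear, compare gelatin and casein zymograms and identify candidates by mass spectrometry, then confirm with a double deletion. Include the fourth isolate, since an activity it lacks but the other three share would be your best lead.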